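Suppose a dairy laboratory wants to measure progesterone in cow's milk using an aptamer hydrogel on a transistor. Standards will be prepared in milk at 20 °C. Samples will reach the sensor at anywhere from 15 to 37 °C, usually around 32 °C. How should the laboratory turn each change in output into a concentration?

A reading arises in two stages: the target binds, and binding changes the gel in a way the transistor detects. For simple one-site binding, we can write

R(c,T) = A(T) × c/[K(T) + c],

where R is the blank-subtracted response, c is concentration, T is temperature, K is the dissociation constant and A is the signed response at saturation.

Binding does not guarantee that A differs from zero. For cortisol aptamer gels on organic electrochemical transistors in buffer, A can be negative when cool, zero at intermediate temperatures and positive when warm. A temperature-dependent change in the unbound fold may underlie this. Whether progesterone in milk follows suit is something the laboratory has to find out, and a curve at 20 °C supplies only A(20) and K(20).

The equation tells us which doses to use. At c = 0, R vanishes for any A, so a stable blank proves nothing about the response. Near saturation, R approaches A, exposing reversal or silence but concealing changes in K. Near c = K, the response is also sensitive to affinity, which varies with temperature.

Therefore, on one device, measure progesterone-free milk, a mid-range spike and a near-saturating spike in triplicate at 15, 20, 32 and 37 °C. The model describes only specific binding, so include a nonbinding strand at every temperature and subtract its blank-corrected response. Then compare sign and size at each dose.

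If either differs, map the range in steps of a few degrees, recording direction and fitting A and K separately at each responsive temperature. Silence cannot distinguish zero A from absent binding, so use titration calorimetry before declaring a nonbinder. Fixing T should fix both parameters, which makes temperature control a sensible opening move.

The laboratory should keep its 20 °C curve only if both spikes give matching responses throughout. Otherwise, it should try bringing the sensor and milk to one clearly responsive temperature and run its standards there.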